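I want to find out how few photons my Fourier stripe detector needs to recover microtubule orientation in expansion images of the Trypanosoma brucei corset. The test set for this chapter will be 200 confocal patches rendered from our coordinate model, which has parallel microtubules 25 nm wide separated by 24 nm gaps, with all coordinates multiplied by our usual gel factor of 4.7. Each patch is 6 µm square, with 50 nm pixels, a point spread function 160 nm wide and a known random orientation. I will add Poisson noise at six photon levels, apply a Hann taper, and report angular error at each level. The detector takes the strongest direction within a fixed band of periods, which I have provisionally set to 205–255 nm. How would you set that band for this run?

The stripe period is the distance between microtubule centres, so it includes one 25 nm width and one 24 nm gap. Multiplying 49 nm by 4.7 gives about 230 nm, almost exactly the middle of your band. Real gels vary in expansion, and real corsets curve and vary in spacing, but these patches come from coordinates you control. None of that variation can move their peak.

The stripes must also survive the rendering. At 50 nm per pixel you have 4.6 pixels per period, comfortably above the sampling limit. Treating the point spread function as a Gaussian with a 160 nm full width at half maximum, about 18% of the modulation at that period remains. This is a substantial loss, but it leaves a real peak whose emergence from Poisson noise is what you want to measure. The second harmonic, at 115 nm, is essentially erased, so there is no reason to extend the band towards it.

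Does the band hold the whole peak once the patch is tapered? A 6 µm patch contains about 26 periods, placing the peak 26 frequency bins from the origin. Your limits correspond to roughly 23.5 and 29.3 bins. The Hann main lobe extends two bins either side, from about 24 to 28, so it fits, and rotating the stripes only moves it around the ring. The bright background near zero frequency is far away. One bin at this radius spans about two degrees, so picking the strongest bin without interpolation will leave an error floor of somewhat under a degree, whatever band you use.

Widening the band would admit more noise peaks without adding signal, making the detector appear to need more photons. Narrowing it would gain little and tailor the test more closely to a period you happen to know exactly.

I would keep 205–255 nm at all six photon levels and run it. I am confident in that choice for this model, and would report the resulting photon threshold as applying to its fixed spacing.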